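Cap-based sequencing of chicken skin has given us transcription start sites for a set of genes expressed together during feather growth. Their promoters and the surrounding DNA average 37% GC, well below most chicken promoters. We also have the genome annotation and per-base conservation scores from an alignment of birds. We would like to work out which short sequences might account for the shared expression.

Consider how these sequences arose. Regional mutation and repair set the base composition, producing B chance matches to a motif. Selection maintains S additional sites. A matched background therefore sees an enrichment of about (B + S)/B = 1 + S/B.

For a short AT-rich motif in AT-rich DNA, B is large, so the ratio is modest. Discovery compares an enormous number of motifs, and a modest excess gets lost among them. A background from all chicken promoters predicts a smaller count, G, making (B + S)/G larger. The motif can now surface. However, that ratio exceeds one even when S is zero, and GC-rich motifs become less surprising. It follows that we should discover under both models and judge afterwards.

1. Remove recent duplicates. Search 200 upstream bases, then 500.
2. Run identical searches with a background from a few kilobases around these starts and one from all promoters. Add Weeder and pool every candidate.
3. Mask the strongest motif and repeat, masking an equal length in controls. This cannot replace the second background.
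4. Scan with candidates and known matrices, loosening thresholds only while the proximal peak grows with few extra distant matches.
5. Test composition with 10,000 dinucleotide-preserving shuffles. Enrichment is the observed count over the shuffled mean, and p is the fraction of shuffles reaching that count.
6. Compare k proximal sites with m in an equal adjacent upstream window, using a one-sided binomial test with k + m trials and probability 0.5.
7. Compare conservation inside and outside sites with a one-sided rank-sum test.

Correct for the number of motifs and favor those passing all three tests. Plot positions before rejecting any, and confirm that established motifs are recovered. The argument identifies no best background, and practical support comes from a single gene family.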